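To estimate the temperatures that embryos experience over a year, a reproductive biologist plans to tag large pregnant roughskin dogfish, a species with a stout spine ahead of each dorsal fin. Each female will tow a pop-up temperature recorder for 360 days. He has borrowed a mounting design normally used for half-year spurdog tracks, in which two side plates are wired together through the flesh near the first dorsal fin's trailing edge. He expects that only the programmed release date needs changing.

Question 1. Why is a dependable half-year mount not enough?

A mount can still be in place at six months and yet be close to failing. On spurdog, the flesh at that site is thin, and wires travel through it little by little, probably driven by drag. Shedding tends to come at about six to seven months, so a half-year release can hide the weakness. To last the year, one wire needs a firmer seat, which the cartilage at the foot of the first dorsal spine provides.

Question 2. What procedure should he adopt?

1. Open a dead specimen of similar length and map the cartilage and the vertebral column beneath it. Nobody has fixed an exact needle depth, so proceed only if there is clearance.
2. Cut two plastic plates to about 45 × 10 × 2 mm and back them with 3 mm silicone.
3. Hold them on opposite sides below the fin, far enough forward that the front holes overlie the foot of the spine. Retention depends chiefly on this position.
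4. Send the front hollow needle from one flank to the other through the cartilage where the spine starts. Expect a stiffer push than in flesh, and avoid the spine proper and the vertebrae.
5. Insert the rear needle on a parallel path through the muscle under the fin, one hole spacing behind.
6. Pull 0.8 mm stainless steel wires through and fix the plates.
7. Tether the recorder on a loop of 1 mm braided nylon, long enough to clear the fin and short enough to limit tangling.

Question 3. How much confidence should he place in the result?

He should be cautious. The approach rests on limited experience with pregnant spurdog and is unproven in roughskin dogfish or past one year. He can check it by separating short records into capture, sensor fault, possible death and shedding, leaving silent tags as unknown. Displaced wires on a recaptured female, or an early recorder found with plates and harness, would indicate that the anchor is giving way.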